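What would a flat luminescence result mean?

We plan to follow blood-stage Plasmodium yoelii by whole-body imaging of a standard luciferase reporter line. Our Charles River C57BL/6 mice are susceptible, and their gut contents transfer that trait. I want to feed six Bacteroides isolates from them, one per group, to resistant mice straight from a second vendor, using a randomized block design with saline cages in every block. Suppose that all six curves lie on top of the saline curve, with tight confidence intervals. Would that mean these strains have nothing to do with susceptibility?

No. It would mean that, on your schedule, they don't appreciably change parasite burden in the second vendor's intact community. An active strain can give exactly that result. B. fragilis from a susceptible colony fails to raise burden in untreated resistant mice from another vendor, yet raises it in mice from its own colony that have been made resistant with vancomycin. Imaging and blocking may improve your precision, but they cannot reveal an effect that the recipient doesn't show.

The strain probably needs partners that survive or regrow in the treated colony, though differences in dosing, engraftment or the host remain possible explanations.

To find contributors, add your isolates back to the Charles River mice. This procedure works for your trait in that stock, so copy all of it before changing any part.

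1. Supply vancomycin at 0.25 g/L in the drinking water for two weeks, replacing it weekly. Confirm that Bacteroides are depleted. Don't swap in ampicillin or gentamicin, which make these mice resistant but leave Bacteroides abundant.
2. For each day's dose, resuspend a 10 mL, 48-hour anaerobic culture in 1 mL of saline.
3. Withdraw the drug, gavage 200 µL of a single isolate daily for eight days, and then challenge and image.
4. Put untreated and vancomycin-only Charles River cages in every block, and verify that the latter stay resistant.

A hit can bring burden back to roughly the untreated level. Describe it as able to contribute, since it need not be the colony's natural driver.

If you then want to explain a mismatch, give one hit or saline to both kinds of recipient at once, on an identical schedule. Measure fecal load by strain-specific qPCR several days after dosing ends. Scarcity only in the unresponsive mice suggests failed engraftment, whereas comparable loads with different responses suggest community or host context.

Keep all six strains, and spend your first imaging sessions on the treated Charles River mice.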